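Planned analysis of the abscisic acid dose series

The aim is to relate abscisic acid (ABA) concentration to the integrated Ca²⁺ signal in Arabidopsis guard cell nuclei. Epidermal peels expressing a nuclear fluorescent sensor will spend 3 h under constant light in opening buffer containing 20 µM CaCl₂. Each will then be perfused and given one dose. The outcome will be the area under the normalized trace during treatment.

Reference period. Baselines will be acquired in opening buffer prepared without CaCl₂, after the stomata have opened in the full formulation. In perfused Arabidopsis peels imaged with NLS-R-GECO1, guard cell nuclei fluctuate before ABA exposure, and this depends on the 20 µM added calcium. We will treat it as a possible background source with any other nuclear sensor too. Retaining full buffer would destabilize the reference fluorescence and add area unrelated to dose. Omission largely prevents the background, while fluctuations still occur after ABA.

Acquisition. Frames will be taken at 10 s intervals across a 5 min baseline, 45 min of ABA or vehicle in the baseline solution, and a 5 min sensor check in 100 mM CaCl₂.

Estimation. Because the effect of omission on response size and shape is unsettled, all doses will share one recording buffer, which the report will specify. We will compute (F − F₀)/F₀, with F₀ defined as mean baseline fluorescence, integrate over the treatment period, subtract the mean vehicle area, and plot the result against dose.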